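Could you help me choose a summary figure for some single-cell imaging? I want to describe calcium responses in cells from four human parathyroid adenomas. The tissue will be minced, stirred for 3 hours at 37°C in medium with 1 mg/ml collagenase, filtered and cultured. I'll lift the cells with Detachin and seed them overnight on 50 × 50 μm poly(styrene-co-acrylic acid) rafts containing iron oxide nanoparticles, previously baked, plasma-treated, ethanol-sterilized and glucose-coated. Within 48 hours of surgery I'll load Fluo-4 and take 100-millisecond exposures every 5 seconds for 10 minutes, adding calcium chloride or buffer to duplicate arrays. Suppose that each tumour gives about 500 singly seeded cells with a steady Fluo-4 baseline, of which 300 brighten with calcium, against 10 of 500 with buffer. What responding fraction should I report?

I start with 300 of 500 cells, or 60%, against 2% with buffer, and ask whether anything besides a cellular response could produce that gap.

My first worry is that three hours in collagenase, followed by lifting and culture, could damage the calcium-sensing receptor or reduce its expression. That would tend to hide responders rather than create them. With overnight recovery, imaging within 48 hours and most cells responding, I see no sign of wholesale loss, although the figure describes cultured cells rather than intact tumour.

Could the rafts mislead me? Polystyrene can add background fluorescence and iron oxide can absorb light, but neither should change when calcium is added, and both are present in the buffer arrays. Leaky cells could also brighten with added calcium, but they retain Fluo-4 poorly and are unlikely to make up much of a population with steady baselines.

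So I would report that about 60% of singly seeded, Fluo-4-loaded cells responded to calcium, against 2% with buffer, an excess of 58 percentage points. I would plot paired calcium and buffer percentages for each of the four tumours, pooling duplicate arrays, and state the calcium step and response threshold.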